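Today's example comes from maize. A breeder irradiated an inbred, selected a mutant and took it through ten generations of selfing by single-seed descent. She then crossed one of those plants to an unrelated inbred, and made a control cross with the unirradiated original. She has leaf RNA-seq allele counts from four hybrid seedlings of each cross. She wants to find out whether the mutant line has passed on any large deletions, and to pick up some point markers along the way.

Keep the changes on which all four seedlings agree, and pool their reads to sharpen the picture. You would have reason to avoid that with plantlets multiplied from a mutagenized shoot tip. Those can inherit different mixtures of cells, and demanding agreement can then erase a common deletion. But look at how these plants were made. Each generation passed through a single fertilized egg, and ten rounds of selfing fixed or removed virtually every induced mutation. The seedlings within each cross are effectively identical, so they are ordinary replicates.

First, choose sites that are heterozygous in all four control hybrids. A depth above 10, with more than five reads for each allele, is a sensible starting point.

Second, check that those sites are well covered in the mutant hybrids, and keep the ones where the allele from the irradiated line is missing in every seedling. These plants are diploid, so you expect a fall from about one half to about zero. An isolated dropout in one seedling is most likely sampling or expression noise.

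Third, add up the counts within each cross and plot them along the chromosomes. Look for neighboring genes that lose the same parent's alleles together, and inspect short runs as well as wide windows.

Fourth, go to genomic DNA. A silent allele looks just like an absent one in RNA, so sequence a couple of sites in each region, with controls, and measure copy number by digital PCR. A leaf from each of a few seedlings will do.

Finally, list the new point variants found in all four mutant hybrids and absent from the controls and related lines, and validate them in fresh plants.

Remember that her boundaries will be approximate, and that she cannot see deletions where genes are unexpressed or the two inbreds share the same alleles.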